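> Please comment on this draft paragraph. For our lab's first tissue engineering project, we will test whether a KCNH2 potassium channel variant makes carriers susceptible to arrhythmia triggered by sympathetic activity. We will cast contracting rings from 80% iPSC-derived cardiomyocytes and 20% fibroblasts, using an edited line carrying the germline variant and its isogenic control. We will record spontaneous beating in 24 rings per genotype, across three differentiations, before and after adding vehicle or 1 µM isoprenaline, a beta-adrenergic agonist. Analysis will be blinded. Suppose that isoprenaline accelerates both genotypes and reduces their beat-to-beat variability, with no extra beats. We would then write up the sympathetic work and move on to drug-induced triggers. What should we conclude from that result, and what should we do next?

Let's see how far that negative result would reach. Faster beating shows that the isoprenaline worked, so failed stimulation is out. Isogenic lines, blinding and three differentiations make background or observer effects poor explanations. Immature cardiomyocytes are a limitation, but they generally depend heavily on the KCNH2 current, so I would not dismiss the rings on that ground.

What else does isoprenaline do here? By speeding the rings up, it shortens repolarisation and removes the pauses that favour early afterdepolarisations. Faster beating also tends to be more regular. The reassuring result could therefore come partly from suppressing the conditions that expose the defect, and contraction alone would miss electrical changes that produce no extra beat.

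Then there is what the drug replaces. A bath gives both genotypes the same uniform beta stimulus, whereas nerves release noradrenaline and other transmitters in local bursts. That substitution assumes carriers' nerves behave normally. But the variant is germline, and I know as a matter of physiology that this channel family also restrains firing in neurons, with KCNH2 expressed in sympathetic tissue. Carriers might therefore release more transmitter for the same drive. Rings made of cardiomyocytes and fibroblasts contain no cell that could show this, and fixing the agonist dose erases that very difference. A neuronal contribution is only a possibility, but it falls squarely within our hypothesis, and more rings would never test it.

I am confident, then, that the paragraph should conclude only that uniform beta-adrenergic stimulation produced no detectable arrhythmia in spontaneously beating, non-innervated rings. It should not close the sympathetic question.

Next I would pair variant and control sympathetic neurons with variant and control rings in all four combinations, ideally with a collaborator since this is our first tissue project. We would stimulate the neurons abruptly while recording the rings electrically under matched pacing that includes pauses. Trouble that follows the neurons' genotype would implicate the nerves, trouble that follows the rings would implicate muscle, and quiet results despite working neural transmission would justify moving on to drugs.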